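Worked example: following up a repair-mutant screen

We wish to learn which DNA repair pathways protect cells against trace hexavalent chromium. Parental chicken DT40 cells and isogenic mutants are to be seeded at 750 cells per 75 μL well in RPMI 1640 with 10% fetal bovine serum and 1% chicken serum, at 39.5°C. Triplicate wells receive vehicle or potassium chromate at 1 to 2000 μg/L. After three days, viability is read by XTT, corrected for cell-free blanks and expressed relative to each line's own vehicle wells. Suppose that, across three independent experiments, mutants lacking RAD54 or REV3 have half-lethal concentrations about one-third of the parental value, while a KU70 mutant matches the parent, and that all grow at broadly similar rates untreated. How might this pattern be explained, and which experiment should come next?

The first consideration is whether the controls outgrow the assay. Seeding gives 10,000 cells/mL, and doubling every 8 to 10 hours yields roughly 1.5 to 5 million/mL by day three. This approaches the culture ceiling and may flatten the XTT response, raising apparent half-lethal concentrations. However, similarly growing lines share that compression, so it is unlikely to create a threefold shift in just two mutants.

Chromate depletion is another possibility. The top dose is about 10 μM as the salt, and a 1 μM well holds 75 pmol. The seeded cells occupy under a nanolitre, so even hundredfold accumulation would initially remove only about 0.1%. Later uptake and reduction in the medium should be similar across lines.

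The pattern therefore most likely reflects replication-blocking damage, such as chromium-DNA adducts formed after intracellular reduction. REV3-dependent translesion synthesis bypasses these lesions, and RAD54-dependent recombination repairs the resulting gaps and broken forks, while KU70-dependent end joining gives little net protection. The next experiment should compare parental, mutant and gene-complemented lines by colony survival, with chromosome breaks scored after an equal chromate exposure. Excess killing and chromatid breaks in the RAD54 and REV3 mutants, reversed by complementation, would support this explanation.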